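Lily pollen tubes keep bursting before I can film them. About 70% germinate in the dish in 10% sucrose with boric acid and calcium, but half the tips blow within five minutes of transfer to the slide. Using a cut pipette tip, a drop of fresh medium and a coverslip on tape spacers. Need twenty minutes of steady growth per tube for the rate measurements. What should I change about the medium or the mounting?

I'd change the mounting first and germinate the pollen where you film it, since bursting straight after transfer suggests handling or the change of medium. Spread a thin pad of your medium with 1% low-melting agarose in a glass-bottomed dish, add pollen and keep it humid for one to two hours. Film with the lid on and damp tissue around the edge.

If you need to transfer, check these in order:

- Fresh medium may cause osmotic shock, because the dish concentrates as it evaporates. Mount in liquid from the same dish, at the same temperature.
- Long tubes are easily sheared or squashed. Move them while short, use spacers around 200 to 300 µm to clear the large grains, and allow ten minutes of recovery.
- The medium may leave the tips fragile. Try 1.6 mM boric acid, 0.1 mM calcium chloride and 15 mM MES at pH 5.5, then compare calcium up to 1 mM. Try 12% sucrose if bursting persists.

For a quick test, compare drops of old and fresh medium, each with and without a coverslip, in a humid box, and count bursts at five minutes. If they only burst on the microscope, dim the lamp. Keep the final medium and temperature constant, since both affect growth rate.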